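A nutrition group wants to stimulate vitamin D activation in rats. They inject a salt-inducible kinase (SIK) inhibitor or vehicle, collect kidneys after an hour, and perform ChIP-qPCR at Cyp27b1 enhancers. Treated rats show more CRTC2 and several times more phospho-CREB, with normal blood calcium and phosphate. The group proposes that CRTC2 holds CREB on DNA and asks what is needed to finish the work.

Question 1. What else could explain the phospho-CREB?

Answer. The drug may have raised parathyroid hormone (PTH), which activates protein kinase A and thereby phosphorylates CREB. Inhibiting a downstream step can thus produce a response as large as the upstream hormone's own, even while blood minerals look normal.

Question 2. Which measurement should come first?

Answer. The group should follow serum PTH, along with the gene's suppressor FGF23, between 30 minutes and 24 hours after dosing, including one and three hours. YKL-05-099 can raise PTH in mice, but findings with SIK inhibitors differ among laboratories, so these rats need their own test.

Question 3. How can the explanations be separated?

Answer. They should add a structurally unrelated inhibitor that leaves PTH flat, matched vehicles, and a PTH group with its own time course, including 30 minutes. For each enhancer, they divide normalized treated signal by vehicle signal. If the second inhibitor recruits CRTC2 without increasing phospho-CREB, while PTH and a PTH-raising drug increase both, the hormonal explanation is likelier. Blocking the PTH receptor should then eliminate the phospho-CREB gain and spare direct CRTC2 recruitment.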